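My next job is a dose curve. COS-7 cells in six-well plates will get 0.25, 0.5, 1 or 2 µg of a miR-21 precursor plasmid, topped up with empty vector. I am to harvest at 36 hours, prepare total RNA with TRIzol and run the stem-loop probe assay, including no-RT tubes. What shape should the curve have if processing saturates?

It ought to flatten, but the thing I'm increasing carries the sequence I'm measuring. Any such input that leaks into the readout can draw its own dose curve, and a control missing a step is blind to it whenever it depends on that step.

More plasmid in the cells is likely to mean more in my RNA. The curve could keep climbing after the miRNA has levelled off, and I'd overlook saturation.

I must remember that stem-loop assays can report precursor-encoding DNA, probe or no probe. Most of this needs reverse transcriptase, which probably copies the DNA, so flat no-RT traces won't reassure me. I'll digest each 5 µg with 4 units of DNase I for an hour at 37°C, then inactivate at 75°C for 10 minutes. At every dose I'll reverse transcribe a mock-treated aliquot too, take the gap as an estimate of DNA's contribution, and plot the digested values.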